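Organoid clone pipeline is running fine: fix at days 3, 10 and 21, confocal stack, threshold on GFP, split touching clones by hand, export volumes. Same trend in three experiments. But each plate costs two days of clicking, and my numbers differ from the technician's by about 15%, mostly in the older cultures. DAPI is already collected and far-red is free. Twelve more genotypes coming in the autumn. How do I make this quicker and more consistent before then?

Count nuclei instead of splitting GFP volumes by hand. Segment your existing DAPI in 3D with Cellpose or StarDist, call each nucleus positive or negative with one background-based GFP rule, and group neighbouring positives into clones. Run as an overnight batch, this leaves you only the flagged cases to review, and you can still export volumes.

That won't separate two green clones that have merged, which is probably why you disagree in older cultures. Check by both scoring ten day 21 stacks at an identical threshold. If the gap closes, automating the threshold solves it. If it persists, lower the induction dose or labelled cell fraction until about 10 to 20% of organoids are labelled, so most positives hold one clone. Where sparse labelling is impractical, report the GFP fraction per organoid, which needs no splitting but loses individual clone sizes.

I'd use far-red phalloidin or E-cadherin only if crowded nuclei segment poorly, since these outline cells without revealing which clone they belong to. If signal fades with depth, try fructose-glycerol clearing, with z steps of 1 to 2 µm.

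Before autumn, validate on about 20 stacks spanning all ages and confirm that your three experiments give the same trend. GFP needs continued expression, so any cells that turn it down drop out of the count. Yours may be stable, but if older clones look dim even near the surface, check what fraction of DAPI nuclei pass your GFP rule in fully labelled organoids at days 3 and 21. Then freeze the settings, blind the filenames and put a control on every plate.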